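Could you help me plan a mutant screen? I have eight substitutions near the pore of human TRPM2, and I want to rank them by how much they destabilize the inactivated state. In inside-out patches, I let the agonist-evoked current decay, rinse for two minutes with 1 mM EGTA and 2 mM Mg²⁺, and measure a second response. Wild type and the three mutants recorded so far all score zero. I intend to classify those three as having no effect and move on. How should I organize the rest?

Hold off on classifying them, because your rinse could hide large differences. It leaves around 1 nM free Ca²⁺, which inactivated human TRPM2 apparently binds tightly enough to stay shut. A mutant could loosen that grip considerably and still score zero.

First, replace the rinse with 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA, brought to pH 7.1 with NaOH, to reach an estimated few picomolar Ca²⁺. Drop the Mg²⁺, since it ties up CDTA, and exclude ADP ribose, since it favors the Ca²⁺-bound inactivated state. Keep 10 µM dioctanoyl-PIP₂ and 200 µM AMP in every bath solution.

Second, establish a wild-type baseline. Support for this approach in human channels is qualitative, so confirm that a patch that stays silent after EGTA responds after an equally long CDTA rinse. Anticipate incomplete recovery.

Third, retest every mutant with a few 1–2 s pulses spread from ten seconds to several minutes. Fit normalized peaks against accumulated rinse time, and compare both time constants and plateaus. Faster recovery could reflect either weaker Ca²⁺ binding or faster intrinsic escape, so qualify your ranking accordingly.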